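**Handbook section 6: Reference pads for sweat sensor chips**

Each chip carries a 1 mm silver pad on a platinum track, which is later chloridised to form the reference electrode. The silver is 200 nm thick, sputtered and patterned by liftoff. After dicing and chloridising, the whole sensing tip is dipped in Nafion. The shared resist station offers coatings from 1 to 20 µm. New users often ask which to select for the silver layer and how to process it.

The silver is sputtered, so it builds up as a solid and is never much thicker than its final 200 nm. Resist of 15–20 µm is the starting point when lifting off spin-cast Nafion, because that coating begins as tens of micrometres of dispersion and can stay continuous over low walls as it dries. Silver has no such wet stage, and the Nafion dip takes place when the resist is already gone. Use the standard stack, about 2 µm in total.

1. **Clean and dry the wafer.** Grease and moisture weaken resist adhesion.
2. **Apply about 0.5 µm of liftoff underlayer and 1.5 µm of imaging resist, baking each as its supplier directs.** The underlayer must be comfortably thicker than the metal to leave a gap for the remover.
3. **Expose and develop, then check for an undercut.** Sputtered atoms arrive from many angles, so they would coat an unsheltered wall and leave fences.
4. **Descum briefly in oxygen plasma.** Residue on the platinum spoils adhesion and electrical contact. Do this before deposition, since the plasma oxidises silver.
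5. **Sputter 200 nm of silver, with the tool's usual adhesion layer, on a cool stage.** Overheated resist can sag and become hard to dissolve.
6. **Soak with gentle agitation in a remover compatible with both silver and the underlayer.** Wait until the waste metal releases by itself, because scraping damages pads.
7. **Rinse in clean remover, isopropanol and water, then dry with nitrogen.** Fragments that dry onto the surface can short adjacent tracks.
8. **Examine and profile pads at the wafer's centre and edge.** This confirms their thickness and reveals any raised borders before dicing.

If liftoff is slow or untidy, review the undercut and stage temperature. A tenfold height margin is already ample for this deposition.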